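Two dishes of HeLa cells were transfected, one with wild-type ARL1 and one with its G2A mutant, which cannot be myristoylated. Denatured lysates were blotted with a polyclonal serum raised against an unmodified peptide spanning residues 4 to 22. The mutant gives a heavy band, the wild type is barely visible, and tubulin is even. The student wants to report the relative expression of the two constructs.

Write each band as S = k(U + rM), where U is unmodified protein, M is myristoylated protein, and r is its relative detectability. Comparing bands directly assumes r = 1. Yet r can approach zero, despite polyclonality, denaturation and an immunogen omitting Gly2. Then S ≈ kU, and abundant wild type shows only its unmodified minority. That behavior is documented for just one serum, so reprobe with an antibody against the C-terminus. A strong wild-type band there points to masking. Report relative expression from that second antibody, within its linear range.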